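Dear student,

Anyone transfecting cells would assume that a fluorescent tag is a harmless control. But it can kill cells with poor protein quality control, probably through expression stress, so dividing by it hides their vulnerability.

Similarly, RNAs without introns seem ideal negatives for proteins deposited by splicing. Some of those proteins bind them anyway, and enrichment is understated. Both controls do part of what is being measured.

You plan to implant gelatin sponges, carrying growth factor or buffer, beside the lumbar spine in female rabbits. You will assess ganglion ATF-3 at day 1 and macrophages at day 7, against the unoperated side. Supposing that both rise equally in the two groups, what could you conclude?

Your buffer sponge stands where the tag and those RNAs stood: any response it provokes gets absorbed into the baseline. You might then blame surgery and declare the implant inert.

In rats, buffer-soaked collagen can summon macrophages to ganglia and nerves that it probably doesn't contact. The injury marker ATF-3 cannot assign them to surgery, which alone can raise it equally with less accumulation. For gelatin in rabbits this is only a suspicion, so report no detectable added drug effect, with carrier and operation unresolved. Better, add rabbits given the same exposure and no sponge, and count macrophages per area in ganglion and nerve at day 7. Lower counts there, despite similar ATF-3, would implicate the soaked gelatin.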